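Dear student,

Whenever something incidental adds to a score, the top places tend to go to whichever cases have most of it.

Bacterial material in the colon wall is used to judge gut leakage in macaques. Yet healthy African green monkeys can stain as heavily as some chronically infected macaques while their lining is intact. Their immune cells possibly hold on to the material, so one has to examine the lining itself.

Likewise, neuroscientists seek excitatory connections by scoring how well one neuron's firing predicts another's behaviour. Predicting silence earns points too, so unconnected pairs crowd the top of the list until the direction of the relationship is checked. The biology is unrelated, but each number rewards more than its user intends.

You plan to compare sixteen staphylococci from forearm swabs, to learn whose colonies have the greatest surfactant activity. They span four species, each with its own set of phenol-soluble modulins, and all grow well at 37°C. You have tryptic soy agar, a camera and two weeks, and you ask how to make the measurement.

Notice that you are comparing chemically different substances. These can differ in ways that move a reading without any difference in activity. The customary test, misting with oil and measuring halos, rewards travel across agar, much as the stain may reward retention and the neural score rewards silence. Isolates with mobile peptides would be flattered, and you could name the wrong winner.

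Indeed, a staphylococcus with a lesser halo can have the most active colony extract, apparently because its poorly soluble modulins stay close to home. So measure every isolate twice. Spot 5 µL on parallel 1.5% agar plates and grow for 18–24 hours. Mist one set and measure from colony edge to halo edge. Scrape each unsprayed colony into 500 µL of water, vortex for ten seconds, and place 20 µL on Parafilm. Measure the diameter after a minute, with water and 1% SDS as controls. Use three independent cultures, and rank colony activity by the drops and reach by the halos.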